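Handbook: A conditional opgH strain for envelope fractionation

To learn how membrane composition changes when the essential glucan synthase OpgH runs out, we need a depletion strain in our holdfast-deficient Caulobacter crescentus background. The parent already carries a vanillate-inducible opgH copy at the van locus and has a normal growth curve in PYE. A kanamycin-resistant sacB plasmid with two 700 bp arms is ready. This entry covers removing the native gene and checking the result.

Carry out the entire construction in M2G with 0.5 mM vanillate at 30°C. Our everyday PYE may yield no deletions, even though the completed strain will grow normally in it when induced.

1. Pour the plates ahead of time. Autoclave agar in water for 1.5% final, and let it cool before adding the other components, to limit precipitation. Supplement to 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose. Omit agar for broth.
2. Transform, recover, select on kanamycin, grow out without antibiotic, counterselect on 3% sucrose and patch, all in M2G with vanillate. Make no exceptions, since the stage at which cells are lost has not been identified. The inducer remains necessary because minimal medium does not rescue depletion.
3. Budget three to five days for each plating, as colonies develop more slowly on this medium.
4. Genotype about 24 sucrose-resistant, kanamycin-sensitive isolates. Place the primers beyond the arms so that they report on the native locus.
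5. If all are wild type, check the media and the complementing copy before picking again. The probability of missing a deletion of frequency f in n isolates is (1−f)^n, so this outcome puts f below roughly 12%, far short of the expected half.
6. Demonstrate vanillate dependence by spot dilution and microscopy, because PCR does not test regulation. Expect normal induced cells, and swelling near the stalked pole about five hours after washing into inducer-free PYE. Swelling takes longer in M2G.
7. Maintain the verified strain in either medium with vanillate. Go back to M2G for any added reporter or allele, since derivatives share the difficulty.

Low osmolarity is the probable reason that PYE fails, but this is unproven and recovery rates are not established. To check the medium effect, take a parallel sample through PYE with vanillate. Adding salt or sucrose to PYE has not been validated as an alternative.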